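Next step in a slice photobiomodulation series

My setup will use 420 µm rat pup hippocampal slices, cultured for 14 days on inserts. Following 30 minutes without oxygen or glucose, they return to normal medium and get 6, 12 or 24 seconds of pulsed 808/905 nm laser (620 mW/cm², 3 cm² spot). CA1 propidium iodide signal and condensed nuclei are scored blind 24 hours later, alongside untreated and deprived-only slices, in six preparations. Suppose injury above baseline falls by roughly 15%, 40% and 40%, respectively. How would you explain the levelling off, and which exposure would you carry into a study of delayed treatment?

I'll start with the doses, which come to about 3.7, 7.4 and 14.9 J/cm², taking 620 mW/cm² as the average irradiance. If I later found I had misread the plateau, what could have slipped past the controls? Neither control group sees the laser, so the longest exposure might protect more while also killing some neurons, leaving the same net 40%.

For that to happen, the light needs a way to do damage. These wavelengths are weakly absorbed by a thin, essentially bloodless slice. With a water-like absorption of roughly 0.02–0.1 per centimetre, 15 J/cm² gives about 0.1–0.4°C of warming, even with no heat loss. Tissue absorbing several times more would still warm only briefly by a degree or so, whereas injury within seconds needs many degrees. The photons are too low in energy for direct DNA damage, and an unfocused beam is far too weak for multiphoton effects. I therefore think laser injury is unlikely to explain the flattening.

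Could the readout have hit a floor instead? With 60% of the excess injury remaining, there is plenty of room to detect further rescue, and condensed nuclei provide a check that doesn't depend on fluorescence intensity.

I would read this as protection that saturates by about 7 J/cm². Either the light-responsive process, plausibly mitochondrial, is fully engaged, or the remaining cells are dying by routes it cannot reverse. Three doses can't separate those explanations or exclude a decline at higher doses. I would carry 12 seconds forward as the shortest exposure giving the full observed benefit, keeping irradiance and pulsing unchanged. I'd include immediate treatment as the reference and give each delay a matched, sham-handled deprived group.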